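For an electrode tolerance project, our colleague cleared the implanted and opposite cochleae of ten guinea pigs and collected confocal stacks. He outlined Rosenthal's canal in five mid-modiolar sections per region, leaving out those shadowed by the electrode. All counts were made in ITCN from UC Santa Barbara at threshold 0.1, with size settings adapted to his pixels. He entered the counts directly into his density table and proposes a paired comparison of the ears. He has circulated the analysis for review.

His approach is sound, and he should proceed. ITCN gives inflated counts when it operates at threshold 0.0, probably because weak peaks are registered as cells. The version hosted by the official ImageJ website reportedly allows nothing else, and its totals tend to be about 1.6 times those of a human observer. He used the Santa Barbara version at 0.1 for every ear, so that cause is absent. The 0.63 multiplier for such totals does not belong here and would wrongly remove over a third of his neurons.

The work follows the ordinary steps.

1. He should keep the current settings for both sides. Width and minimum distance already suit his pixel size, and nothing needs recounting.
2. He should retain his outlines. About five mid-modiolar sections per region is the usual sampling, and he was right to omit those in the electrode's shadow.
3. As with any automated count, he should have a blinded observer count some of the same areas from every turn. The manual total divided by the automated total should be near one. If he intends to compare regions, he should work out this ratio separately for each turn.
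4. He should express density as 10,000 × count / outlined area in µm², then average the sections by region and by ear. With comparable preparation, unimplanted guinea pig ears lie around 20 neurons per 10,000 µm². That is only a rough guide from limited material, so his own hand counts are the better check.
5. He should compare each implanted ear with its partner, treating the animal as the unit of analysis.
6. He should report where the plug-in came from, the threshold of 0.1 and the size settings, and say that no threshold correction was applied. Before quoting another paper's densities beside his own, he should find the same details for that paper.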